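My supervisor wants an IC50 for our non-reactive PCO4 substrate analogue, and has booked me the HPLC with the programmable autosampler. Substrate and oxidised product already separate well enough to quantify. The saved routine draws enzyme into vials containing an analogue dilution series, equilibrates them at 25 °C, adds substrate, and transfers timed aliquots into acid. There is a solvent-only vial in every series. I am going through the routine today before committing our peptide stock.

The equilibration step is what I need to change. It leaves PCO4 alone with a mimic, which can raise its later rate several-fold. My curve could blend activation with inhibition, or even climb where it should fall. The solvent vial cannot rescue it, because its enzyme has had no contact with analogue.

So the dilution series belongs in the substrate vials. I will make those at double strength with TCEP, and make a separate double-strength enzyme mix with Fe(II) and ascorbate. After six minutes apart at 25 °C, the sampler will combine equal volumes. I want to end up at pH 8 with 0.1 µM PCO4, 20 µM substrate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, with analogue doses on both sides of 200 µM.

I will also run a second series in which the analogue waits with the enzyme. Each series gets solvent and unrelated-peptide vials.

Aliquots go into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. I must pick the straight stretch for each vial, as any accelerated reaction will run short of substrate sooner. Then I divide each slope by its own series' solvent slope to get R.

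The IC50 comes from the simultaneous series, provided R drops clearly beyond control scatter and passes through one half. Otherwise I will report weak or undetected inhibition. A flat curve would not prove that nothing binds, since residual enhancement is possible.

Higher R values in the second series would hint at priming, and lower ones at slow inhibition. Before writing “activation”, I will check that the gain exceeds the unrelated peptide's, and compare absolute rates with freshly diluted PCO4 in case the analogue just prevents decay.

Little is established about this effect away from a tenfold excess of mimic, so I will overlay the two curves to see where order matters for ours.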